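A neurobiologist might reasonably expect a tool that works on day one to remain usable on day three. However, a fragment used to pull the protein AKAP9 off the Golgi lowers neuronal survival over that span. Dying neurons sprout no axons, so the protein's importance for regrowth is exaggerated.

Dose can mislead as duration does. The drug MK-8722 switches on AMPK, a cellular fuel gauge, by binding it. Generous doses also hinder mitochondria, so the gauge responds to a real energy shortage. In both examples, overexposure produces harm that points the same way as the intended effect.

Exercise

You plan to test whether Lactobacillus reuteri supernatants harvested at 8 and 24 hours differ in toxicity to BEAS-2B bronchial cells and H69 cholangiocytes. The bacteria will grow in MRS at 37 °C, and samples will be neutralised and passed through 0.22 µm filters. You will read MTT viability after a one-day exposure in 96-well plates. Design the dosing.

Solution

Look for anything accompanying the treatment that could move the readout in the same direction, because above some exposure its damage will be counted as the treatment's work. Here that is MRS. Its effect on MTT is the counterpart of dying neurons or stressed mitochondria, and would make both harvests appear toxic while hiding differences between them. Unlike the drug's side effect, though, it comes from a carrier that you can test separately.

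The limits have to be measured. About 3% plain MRS can halve the BEAS-2B signal in 24 hours, compared with about 33% for H69, so no dose should be copied between lines.

Add 80 µL of pH-matched broth to 1,920 µL of medium, then transfer 1 mL into 1 mL repeatedly to reach 0.0625%. Do likewise for each supernatant. Where both lines retain about 90% viability in broth, divide supernatant viability by broth viability and compare harvests. Leave higher doses out of that comparison, since heavily injured controls yield unreliable ratios.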